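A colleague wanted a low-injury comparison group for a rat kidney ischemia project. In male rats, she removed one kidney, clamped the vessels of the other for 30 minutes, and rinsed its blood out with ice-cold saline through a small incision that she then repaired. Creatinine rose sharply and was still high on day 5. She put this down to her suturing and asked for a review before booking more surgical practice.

Suspect the fluid before the suturing. Thirty minutes of warm, blood-filled ischemia is mild, and recovery is usually under way by day 3. A cold saline flush can raise the creatinine peak and prolong necrosis through day 5, possibly because unbuffered salt solution promotes swelling as sodium pumps fail.

Cooling helps only with a suitable fluid. Saline is about as harmful at 15 °C as at 4 °C, whereas histidine-tryptophan-ketoglutarate (HTK) preservation solution causes less injury, especially at 4 °C. She should flush with HTK at 4 °C and stop calling the saline group protected.

The evidence is limited and laboratories disagree, so she should check this by comparing saline with HTK under identical surgery. She also needs shams, a clamp-only group, and a group with incision and repair but no flush, with every ischemic group held to 30 minutes. She should measure creatinine and urea at baseline and on days 1, 3 and 5, and score necrosis on those postoperative days. If repair alone reproduces the injury, her technique does need attention.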